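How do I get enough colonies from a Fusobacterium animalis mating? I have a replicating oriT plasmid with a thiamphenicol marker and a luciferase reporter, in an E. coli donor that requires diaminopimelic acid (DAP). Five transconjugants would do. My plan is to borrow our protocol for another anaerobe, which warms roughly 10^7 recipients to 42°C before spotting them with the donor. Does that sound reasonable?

You need far more cells and a different pretreatment. Across several F. animalis isolates, untreated matings give only 10^-8 to 10^-7 transconjugants per recipient, so your spot would yield one colony at best, on average. Divide the colonies you want by that frequency: five at 10^-8 means 5 × 10^8 recipients.

Warming to 42°C brings no significant improvement, but a short ethanol exposure gives about four times as many transconjugants per recipient. Those effects are established for strain 7_1 with one donor and plasmid, so with another isolate take the recipe as your starting point and leave the fourfold out of your budget.

Grow the donor for 9 hours in LB with DAP, and the recipient anaerobically for 6 hours in tryptic soy broth with hemin and menadione, both at 37°C. Harvest and wash both. Put at least 5 × 10^8 recipients in 12% (vol/vol) ethanol for 15 minutes and wash again. Mix with donor, pellet, and spot on supplemented Columbia agar with 300 µM DAP. After 18–20 anaerobic hours, plate everything on 5 µg/mL thiamphenicol without DAP.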